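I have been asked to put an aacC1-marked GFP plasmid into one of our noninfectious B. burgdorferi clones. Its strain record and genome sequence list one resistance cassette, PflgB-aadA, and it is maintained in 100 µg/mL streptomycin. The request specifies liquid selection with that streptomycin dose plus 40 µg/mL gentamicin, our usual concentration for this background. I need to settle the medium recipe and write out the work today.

Growth under selection indicates a new marker only when the recipient cannot already grow at that dose. A resident cassette can undermine this by partly protecting against the second drug. In B. burgdorferi, the case to remember is the kanamycin cassette PflgB-aphI, which can shift the gentamicin minimum inhibitory concentration from roughly 20 to 80 µg/mL. With such a recipient, I would titrate the marked parent beforehand and select with at least 80 µg/mL.

My clone's only cassette is aadA. It shares the flgB promoter, but it encodes a different enzyme, and the streptomycin marker gives no major protection against gentamicin. There is no aphI here. I can expect ordinary susceptibility, and 40 µg/mL is already our working dose for this background. I have no reason to raise it or delay the job for an extra titration.

I will follow the request as written.

1. I will grow the recipient in 100 µg/mL streptomycin and prepare competent cells by our normal procedure.
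2. I will electroporate one aliquot with the GFP plasmid and another without DNA, then give both the usual recovery period.
3. I will dilute both to the same density in medium containing 100 µg/mL streptomycin and 40 µg/mL gentamicin, and dispense them into wells.
4. I will incubate them at 34°C with 5% CO2, keeping the no-DNA wells for the whole selection as I do in any transformation.
5. When wells turn orange or yellow, I will look for motile spirochetes by dark-field microscopy. The no-DNA wells should remain red and contain no swimmers.
6. I will passage candidates in the same medium, confirm the plasmid by PCR, check fluorescence, and freeze verified cultures.

The recipe going on today's medium sheet is streptomycin at 100 µg/mL and gentamicin at 40 µg/mL.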